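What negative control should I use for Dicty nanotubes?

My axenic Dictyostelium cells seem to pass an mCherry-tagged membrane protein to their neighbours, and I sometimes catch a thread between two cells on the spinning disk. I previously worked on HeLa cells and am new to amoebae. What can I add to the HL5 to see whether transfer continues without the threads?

Add 50 µM cytochalasin D, wait 20–60 minutes, and image live without washing. Don't borrow latrunculin from mammalian work. Dicty grows around 25-fold more tubes in 10 µM latrunculin B, maybe using microtubules, and makes them in 5 µM latrunculin A as well.

There isn't much evidence yet, so compare DMSO, cytochalasin, latrunculin B, and both drugs yourself. Cytochalasin should abolish even the latrunculin-induced threads. It can also hamper feeding and crawling, so watch your protein cross a thread before crediting tubes with any drop in transfer.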